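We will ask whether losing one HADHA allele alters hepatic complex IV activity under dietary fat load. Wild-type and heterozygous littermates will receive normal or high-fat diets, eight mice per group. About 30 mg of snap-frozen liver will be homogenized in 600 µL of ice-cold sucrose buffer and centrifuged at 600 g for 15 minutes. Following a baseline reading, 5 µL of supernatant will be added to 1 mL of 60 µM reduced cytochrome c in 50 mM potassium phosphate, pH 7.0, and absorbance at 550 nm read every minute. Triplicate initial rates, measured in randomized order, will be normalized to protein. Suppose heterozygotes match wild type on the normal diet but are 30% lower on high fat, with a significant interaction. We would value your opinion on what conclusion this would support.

Your assay uses a crude supernatant, so it is fair to ask whether something besides complex IV oxidizes the cytochrome c. To create a 30% difference, that background would need to be a large share of the rate and change specifically in fat-fed heterozygotes. You are adding only about 0.25 mg of tissue, roughly 30 µg of protein, and diluting soluble components 200-fold. Under these conditions, oxidation is normally overwhelmingly due to complex IV, and your baseline covers spontaneous oxidation. A cyanide or azide check on samples from each group would confirm this, but I would expect little residual activity.

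Substrate depletion is also worth sizing up. The cuvette holds 60 nmol of cytochrome c, and I would roughly expect a few to 15 nmol to be oxidized in the first minute. Some curvature is likely, so use the earliest points or fit a first-order rate constant. Because faster samples are underestimated more, curvature would tend to shrink your difference and would not explain it.

The remaining consideration is what activity per milligram of protein means. It can fall because there are fewer mitochondria in the extract, less complex IV per mitochondrion, or less activity per enzyme. Your fat-fed wild types control for the general effects of diet, although heterozygotes could develop more steatosis. Avoiding the floating fat layer and measuring citrate synthase in the same supernatants would help separate mitochondrial content or recovery from a selective defect.

The result would support your proposed conclusion: losing one HADHA allele lowers hepatic complex IV activity per unit of extract protein under high-fat feeding, by about 30% relative to diet-matched wild types, with no detectable deficit on the normal diet. The significant interaction is the appropriate evidence for that diet dependence. It would not by itself establish the mechanism or show that respiration in the intact liver is impaired.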